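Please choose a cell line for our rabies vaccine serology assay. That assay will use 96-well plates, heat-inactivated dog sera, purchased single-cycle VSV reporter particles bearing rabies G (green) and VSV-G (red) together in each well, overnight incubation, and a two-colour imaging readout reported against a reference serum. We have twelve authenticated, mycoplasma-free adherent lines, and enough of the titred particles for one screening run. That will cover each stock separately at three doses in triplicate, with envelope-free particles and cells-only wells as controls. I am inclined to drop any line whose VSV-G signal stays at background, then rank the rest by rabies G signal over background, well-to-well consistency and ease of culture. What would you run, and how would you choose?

My filter could discard a line that takes up rabies G particles well and simply lacks an entry route for VSV-G. That would matter if I were studying tropism, but my assay needs both colours in every well. A line with no red signal gives me no internal control for toxic or nonspecifically inhibitory sera, so it is unusable whatever the cause.

Could green signal come from something other than rabies G entry? Particles like these can retain some VSV-G from production, which would leave a signal that rabies antibodies cannot neutralise. The envelope-free particles should reveal that, provided they were made the same way, and cells-only wells cover autofluorescence. Nor should an infected cell seed further rounds, because its progeny lack a glycoprotein.

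I am screening the stocks separately but will use them together, so they could compete inside a shared cell. At doses that infect a modest fraction of the monolayer, though, few cells receive both, and I doubt this would reorder the lines. Separate wells also show me any bleed between channels. Three doses should expose saturation or cell rounding overnight, either of which could distort a ranking. Dog serum is absent from the screen, but heating removes complement activity, and the red channel and reference serum will address much of what remains. None of this justifies diverting particles from my only run.

I will run all twelve lines as planned and drop those whose VSV-G signal stays at background across the doses. I will rank the rest by rabies G signal over the envelope-free background at unsaturated doses, then by consistency, letting ease of culture settle close calls. The top line goes into the assay.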